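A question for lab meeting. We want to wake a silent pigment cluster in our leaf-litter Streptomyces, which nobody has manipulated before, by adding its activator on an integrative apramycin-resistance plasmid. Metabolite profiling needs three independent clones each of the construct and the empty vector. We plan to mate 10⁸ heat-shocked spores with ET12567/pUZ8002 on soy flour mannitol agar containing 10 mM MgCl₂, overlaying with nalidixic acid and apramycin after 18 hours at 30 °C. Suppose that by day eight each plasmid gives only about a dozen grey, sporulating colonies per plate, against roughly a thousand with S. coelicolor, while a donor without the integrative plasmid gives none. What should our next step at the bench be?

A dozen colonies per plate is about a hundredfold below the S. coelicolor yield, but the experiment needs only three independent clones per plasmid. The important issue is whether these colonies are real exconjugants.

S. coelicolor is a cooperative laboratory host, while a wild isolate may differ in restriction systems, germination after heat shock and attachment site quality. Any of these could lower the frequency without harming the clones that do arise. The construct and empty vector give similar numbers, so there is no sign that the activator is toxic or that only damaged copies are getting through.

Spontaneous resistance or a weak overlay could produce a few survivors. However, the donor lacking the integrative plasmid gives none under the same treatment, which ties growth to the plasmid. Surviving E. coli would not form grey, sporulating colonies, although some could linger beneath them and should be removed by ordinary purification. Eight days is unremarkable for an unfamiliar isolate under selection, and grey spores say little about whether the pigment will appear in production medium.

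Independence also seems reasonable. The mating took place on agar, so well-separated primary colonies should represent separate transfer events. Picking them now, and avoiding tiny satellites, limits the chance of collecting siblings from scattered spores. Integration itself might alter metabolism, but the empty-vector clones share that disturbance and the same handling. Optimizing magnesium, heat shock or donor ratio would only supply more colonies than we can use.

Our next step should be to pick about six well-separated colonies for each plasmid and streak them to single colonies on soy flour mannitol agar with apramycin and nalidixic acid, keeping each lineage separate. I would make one check, a PCR on the purified clones for the vector and, where appropriate, its activator insert, with the parent as the negative control. Three confirmed clones of each can then become spore stocks for profiling. I am fairly confident these plates already hold everything we need, though whether the activator wakes the cluster remains open.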